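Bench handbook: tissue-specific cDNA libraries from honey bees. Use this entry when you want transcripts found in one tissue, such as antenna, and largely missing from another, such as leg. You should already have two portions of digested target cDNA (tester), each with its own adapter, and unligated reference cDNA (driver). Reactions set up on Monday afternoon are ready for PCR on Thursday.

1. Put 10 ng of each tester in its own tube with 600 ng of driver, in 5 µl of hybridization buffer containing 5% PEG 8000. The excess driver captures shared sequences.
2. Denature under oil and leave for 45 hours at 68 °C, because longer annealing improves subtraction and evens out abundance.
3. Merge the tubes without remelting, and **add 2.5 µl of 55% PEG to reach 15%**. This step matters most. By Wednesday the surviving single strands barely pair, and they need crowding to form amplifiable hybrids with both adapters. Merging alone can leave you with no product.
4. Incubate for 24 hours so those hybrids accumulate, then dilute, fill in the ends and run nested suppression PCR.
5. Look for product, then check by dot blot that a tissue marker has risen relative to shared transcripts, since product alone does not prove enrichment.

If concentrated PEG is unavailable, cut step 2 to about 8 hours and expect more background. The timings were not established in insects, so pilot several durations with and without added PEG for each new tissue.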